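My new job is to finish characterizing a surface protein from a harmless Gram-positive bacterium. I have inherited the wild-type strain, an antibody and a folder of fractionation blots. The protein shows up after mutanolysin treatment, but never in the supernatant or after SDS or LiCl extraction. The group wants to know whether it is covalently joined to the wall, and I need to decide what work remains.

What would I see if it were just firmly stuck? I could see exactly these blots, since washes miss some non-covalent interactions and digestion frees the protein either way. Repeating them will not help. I need a strain with every sortase deleted, or a sorting-motif mutant, fractionated beside the wild type at equal cell equivalents. Extra protein in its supernatant or washes would support anchoring, even with some left in the digest. An unchanged pattern would send me to chemical analysis of the linkage. Today I can claim only tight association.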